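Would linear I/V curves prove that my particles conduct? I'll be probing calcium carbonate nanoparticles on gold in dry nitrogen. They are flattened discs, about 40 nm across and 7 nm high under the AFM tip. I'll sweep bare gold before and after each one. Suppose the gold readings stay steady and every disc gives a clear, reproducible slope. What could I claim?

Most people would ask about wear of the tip coating, but steady readings on bare gold would dispose of that.

Look instead at how little distance separates the probe from the conductor underneath. Across a very short span, detecting current doesn't tell you which way it went, and repeating the measurement repeats any unwanted contribution.

Your span is 7 nm, whatever the discs' width. That exceeds tunnelling range, yet tip–substrate leakage can pass for conduction at up to about 20 nm, so you might announce a conductor that is really an insulator. Nobody has established the mechanism, and findings are mixed, with some setups going quiet at only 2–6 nm.

As planned, you could say only that current was observed and could not be distinguished from leakage. To claim more, you must show that your points lie above the height where insulating and conducting references separate on your setup. Measure vaterite and gold particles over a range of heights, with matching substrate, drying, tip type and settings. Record h = z(tip in contact) − z(substrate) for every sweep, and plot the zero-bias slope against h. Credit the discs only at heights where vaterite gives noise and gold still gives a strong slope.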